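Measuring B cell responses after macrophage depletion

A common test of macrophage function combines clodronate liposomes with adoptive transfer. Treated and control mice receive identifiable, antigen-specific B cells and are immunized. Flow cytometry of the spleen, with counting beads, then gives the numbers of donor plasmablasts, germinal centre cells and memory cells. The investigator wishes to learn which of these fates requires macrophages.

Begin by plotting total splenic B cells, including CD138-positive cells that have lowered CD19. Clodronate can reduce this population severely, even when immunization is delayed by eight days. Raw counts may then suggest that every fate has failed when the spleen simply holds fewer B cells. The effect rests on limited evidence and varies among laboratories, so verify it locally.

When the pool is reduced, report that separately and calculate for each mouse:

Response (%) = 100 × donor subset events ÷ total B cell events.

Substitute host B cells if donors are numerous. Compare log values with experiment as a block.

Validate the denominator in unimmunized recipients of both treatments. Equal donor frequencies support it, while equal donor numbers despite host loss call for absolute counts. Otherwise, scale responding counts to each treatment's mean unimmunized donor count.

Infer a selective requirement when a subset's normalized value and its share of donor cells both decline. Absolute counts remain suitable when the question concerns total output.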